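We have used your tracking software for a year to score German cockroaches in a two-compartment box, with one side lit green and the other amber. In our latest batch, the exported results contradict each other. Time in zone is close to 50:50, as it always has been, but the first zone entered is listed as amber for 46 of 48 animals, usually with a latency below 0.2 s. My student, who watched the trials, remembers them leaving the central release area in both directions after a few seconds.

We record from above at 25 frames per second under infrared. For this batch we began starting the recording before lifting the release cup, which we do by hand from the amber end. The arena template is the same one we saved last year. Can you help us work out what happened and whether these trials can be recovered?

Most likely the tracker is picking up the hand or cup as it crosses the amber side and scoring that as the first entry. A latency below 0.2 s is fewer than five frames, which doesn't fit the departures your student saw. A brief false detection would barely affect time in zone. If you have the videos, the trials should be recoverable.

To confirm, step through the start of several trials with the tracked position overlaid. Look for the marker landing on the hand, cup or shadow, then jumping to the cockroach. If it sits on the animal but already reads amber, the camera or box has shifted and the template needs realigning. If it sticks to an empty spot, rebuild the background image from frames without the hand or cup.

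Keep the original exports, then reanalyse all 48 trials from the first frame in which hand and cup are clear, using the same duration for each. Score manually any animal that left before then, and mark its first choice as missing if it was hidden. Check about ten reanalysed trials against the video, and re-export latency and distance too, since both may be affected.

For future batches, keep recording early but start the analysis after release, and lift the cup vertically on a thread, since a hand approaching from one end can also drive cockroaches towards the other.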